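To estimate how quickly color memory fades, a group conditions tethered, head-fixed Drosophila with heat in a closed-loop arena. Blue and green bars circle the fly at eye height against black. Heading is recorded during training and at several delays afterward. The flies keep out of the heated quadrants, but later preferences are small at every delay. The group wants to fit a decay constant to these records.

Each score is P = (safe time − punished time)/total time. If P(t) = P₀ × exp(−t/τ), estimating τ requires P₀ well above zero. On black, P₀ depends on retinal elevation and can vanish at or below the equator despite normal discrimination and heat avoidance.

Frontal retinal elevation is approximately bar elevation minus upward head pitch. Therefore, level the head and center the bars at +20°, which is R × tan(20°) = 0.364R above the eye for arena radius R. This angle rests on one strain and rig, so confirm immediate heat-off memory before measuring decay again.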